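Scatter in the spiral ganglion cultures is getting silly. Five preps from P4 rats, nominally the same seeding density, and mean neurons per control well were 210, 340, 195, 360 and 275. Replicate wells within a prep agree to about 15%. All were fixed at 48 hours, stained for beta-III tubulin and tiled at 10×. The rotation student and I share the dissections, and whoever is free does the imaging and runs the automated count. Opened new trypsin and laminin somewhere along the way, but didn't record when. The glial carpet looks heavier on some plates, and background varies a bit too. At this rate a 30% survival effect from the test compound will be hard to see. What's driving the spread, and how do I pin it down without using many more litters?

My bet is variable neuronal yield from dissection and digestion, since equal cell numbers needn't contain equal neuron numbers. Counting errors from background come next, then laminin.

First, blindly hand count matching fields from existing images of all five preps. If the spread shrinks, fix the imaging and thresholds. Should you be using ImageJ's ITCN, check that everyone has the version with a threshold field, since copies without it may overcount. If the spread remains, check counts against dissector and date. On the next litter, keep each person's tissue separate, split it across old and new reagents if available, and fix some wells at four hours to separate yield and attachment from survival.

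You can see a 30% effect without solving this. Run compound and vehicle within every prep, four wells each, and analyse log ratios with prep as the replicate. Five or six preps should suffice if the effect is reasonably consistent.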